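What else can raise a score, besides the thing it is named for?

In older adults, low spinal fluid protein can accompany freer water movement in brain scans, suggesting tissue damage. Enlarged fluid cavities may produce both, by diluting the protein and contaminating the image with fluid.

Neuroscientists seek excitatory connections by scoring how well one neuron's firing predicts another's behaviour. Predicting silence also scores well, so unconnected pairs that fire in opposition crowd the top ranks.

In both, an incidental trait earns points that are credited to something else.

**Exercise**

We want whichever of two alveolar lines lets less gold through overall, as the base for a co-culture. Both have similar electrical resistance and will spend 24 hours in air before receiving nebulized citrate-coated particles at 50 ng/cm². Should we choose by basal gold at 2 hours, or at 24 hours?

**Solution**

Here too, groups are ranked on a number with several inputs, and an irrelevant one can pick the winner. The counterpart of cavity size is the surface liquid that each line builds, which can differ severalfold in depth. A deeper layer dilutes the gold and lengthens its route, probably delaying arrival. At 2 hours, that line could pass for the better barrier, only to catch up later.

Choose 24 hours, after piloting that the fraction crossing is independent of dose in this range. Unlike opposed neuron pairs, this contribution can't simply be discarded, and no validated correction exists. Pipette the unrinsed liquid from about ten spares per line at exposure time, and calculate depth in µm as 10 × volume (µL) / area (cm²). At harvest, assay two apical rinses separately from cells and basal medium, to see how much gold is still waiting above the cells.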